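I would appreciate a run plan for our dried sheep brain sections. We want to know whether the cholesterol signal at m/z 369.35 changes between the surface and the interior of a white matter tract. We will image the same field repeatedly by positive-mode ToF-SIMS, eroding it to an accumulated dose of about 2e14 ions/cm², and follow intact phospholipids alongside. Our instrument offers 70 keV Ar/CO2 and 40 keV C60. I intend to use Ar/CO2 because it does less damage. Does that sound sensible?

Yes, go ahead with Ar/CO2. Picking the softer beam can cost you signal when dried brain is imaged just once, at around 1e12 ions/cm². Most impacts then meet fresh surface, and 40 keV C60 can deliver more m/z 369 even though it breaks more molecules. If grey matter is needed in such an image, water clusters are the starting choice.

Your dose is about two hundred times higher, and each layer is read from material exposed by earlier impacts. Damage can accumulate, so the single-pass ranking gives you no reason to switch. Large gas clusters are the usual choice for organic depth profiling because they leave the underlying molecules better preserved.

1. Set the cluster size from n = beam energy / (energy per mass × mean constituent mass). Taking 0.35 eV/u as a starting point and a mean mass of 41 u gives about 4,900 constituents. Use the mean mass of your own gas mixture.

2. Choose a flat, uncracked field inside the tract. Erode an area wider than the region you will analyse, so that the crater walls do not contribute.

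3. Measure the current and give every layer the same dose. A hundred layers at 2e12 ions/cm² will reach your total. Use charge compensation as usual, and measure the current again afterwards.

4. For each layer, calculate yield = counts / (layer dose × area) for cholesterol and your phospholipids, and plot it against accumulated dose.

5. Repeat on several fresh fields to see whether the profile shape is reproducible.

6. Keep dose as the horizontal axis unless you measure crater depth independently.

When you write this up, describe the profiles as those of dried sections. Cholesterol can migrate towards the surface at room temperature in vacuum, so a surface excess need not have existed in the living tissue.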